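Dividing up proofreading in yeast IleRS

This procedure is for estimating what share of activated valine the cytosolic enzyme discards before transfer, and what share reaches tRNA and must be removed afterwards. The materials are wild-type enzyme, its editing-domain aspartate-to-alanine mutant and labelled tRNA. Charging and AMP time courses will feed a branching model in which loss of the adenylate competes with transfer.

The protein standing in for wild type here has a synthetic defect of its own: its steady-state isoleucine charging is three- to fourfold slower. Its undiminished net valine charging gives no reassurance, because wild type destroys its own Val-tRNA.

1. Measure single-turnover isoleucine transfer by both proteins with one tRNA batch. Turnover cannot supply this constant, and a wrong value skews the partition.
2. Double the mutant concentration until the rate holds steady, to exclude incomplete saturation.
3. Extend sampling if the mutant remains slower, so that the fit includes a plateau. If it matches, keep the times and titrate active sites, since inactive protein could depress turnover.
4. Measure the mutant's valine transfer constant, kT, and judge it against the mutant's isoleucine constant. This separates substrate effects from mutation effects.
5. Calculate the pre-transfer share as kL/(kL + kT), because the routes compete. Here kL is the mutant's first-order constant for adenylate loss with tRNA present.

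Report that partition for the mutant, and enter any wild-type partition as inferred from it.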